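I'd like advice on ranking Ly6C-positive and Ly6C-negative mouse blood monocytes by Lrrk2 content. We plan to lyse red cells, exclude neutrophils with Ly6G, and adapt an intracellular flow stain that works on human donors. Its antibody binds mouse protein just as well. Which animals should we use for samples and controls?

Your stain has only proved itself on a strong positive, and such tests can make a modest positive look like nothing. A weakened bacterial CRISPR defence, for example, can fail a phage plaque test that the intact version passes easily, yet still reject plasmids.

Your modest positive is the ordinary mouse, whose cultured macrophages have roughly fivefold less LRRK2 than ours. Both subsets could sit at background, leaving nothing to rank.

Wild-type Lrrk2 is probably too scarce for this stain, so shopping for clones may be futile. Order BAC transgenics expressing normal mouse Lrrk2 from its own promoter (JAX 012466), which reach near-human levels. Process knockouts beside them and subtract each subset's knockout median. Add a few nontransgenic littermates to test native detection, and state that your ranking comes from overexpressing mice.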